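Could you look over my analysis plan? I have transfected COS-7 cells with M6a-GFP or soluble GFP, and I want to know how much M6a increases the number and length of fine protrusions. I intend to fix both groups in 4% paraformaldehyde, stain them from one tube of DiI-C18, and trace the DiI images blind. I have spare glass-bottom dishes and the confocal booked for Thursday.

Change the tracing label first. DiI can fill M6a's thin tubules poorly, so even identical staining can lower counts and lengths mainly in your M6a group and shrink the effect.

1. Trace M6a-GFP itself. Replace soluble GFP with a GFP-tagged membrane protein that reaches the surface without inducing tubules, since thin tubules hold little cytoplasm.
2. On Thursday, image both groups live, fix them, and image again. Paraformaldehyde can shorten protrusions or remove about half, although M6a losses are unmeasured. If GFP counts or lengths fall, collect your data live with fast, gentle imaging.
3. If you need a shared stain, switch to red-tagged constructs and try NBD-C6-sphingomyelin, which reaches the tips better.
4. Count protrusions above a preset length, such as 5 µm, in about 30 cells per construct.

The evidence against DiI is qualitative and limited to one protein. To test any stain, trace the same cells independently in the stain and tag channels, and reject it if counts or lengths fall short by more than your repeat-tracing error.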